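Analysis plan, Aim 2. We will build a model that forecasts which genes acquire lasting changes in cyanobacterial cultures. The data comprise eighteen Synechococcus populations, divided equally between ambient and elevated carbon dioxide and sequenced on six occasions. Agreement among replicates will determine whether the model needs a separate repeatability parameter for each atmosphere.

Before fitting, we will calculate between-replicate Jaccard similarity (shared genes divided by their union) from all mutations, and again from mutations detected on at least two occasions within a population. Detections will be counted before gene assignment. Private single detections enlarge the union and can mimic an atmosphere effect, even after frequency filtering and chance correction. We will report both treatment differences, tested by permuting populations. Separate parameters will be adopted only if the persistent sets support them, and we will check that decision by restoring abundant mutations new to the final sample.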